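Can a structure be present when its signature is missing? Peptide researchers recognise β-sheets by an X-ray peak at 4.8 Å, yet some sheet-containing fibrils lack it, possibly because they pack obliquely. Infrared spectroscopy reveals the sheets anyway. A signature established on one arrangement needn't hold for another, which brings me to your project.

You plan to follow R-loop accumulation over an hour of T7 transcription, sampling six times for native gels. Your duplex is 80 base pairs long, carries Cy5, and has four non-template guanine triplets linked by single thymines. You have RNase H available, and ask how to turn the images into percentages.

Loss on digestion would be your X-ray peak, and an R-loop containing a DNA G-quadruplex your unusual fibril. That species appears first, so missing it could invent a lag. It can partly survive mild RNase H treatment, probably because loops as short as yours stabilise the fold. Since laboratories disagree, test digestion over time at 25 and 37 °C.

Take your percentages from undigested lanes, dividing both shifted bands by total Cy5 signal. Replacing GTP with 1 mM ITP plus 4 mM GMP should remove both, whereas 7-deaza-GTP plus GMP should remove just the slower. Finally, cool some DNA slowly from 95 °C in 100 mM KCl and 40% PEG-200. This quadruplex-only marker should run well below anything you count.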